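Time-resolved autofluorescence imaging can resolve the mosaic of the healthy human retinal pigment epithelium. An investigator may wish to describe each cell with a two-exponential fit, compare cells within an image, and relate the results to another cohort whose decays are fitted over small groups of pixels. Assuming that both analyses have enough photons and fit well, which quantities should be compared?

Good fits do not make the two analyses interchangeable. One decay per cell yields consistently longer mean lifetimes in this tissue than pixel kernels do, and the difference can masquerade as a cohort effect. Both cohorts must therefore be processed alike, at similar photon counts.

Begin by analyzing several recordings each way and comparing independent halves of each recording. This establishes the local offset and repeatability. Laboratories obtain differing results, and the offset can change with brightness and fitting algorithm.

To work by cell, discard partial cells and one-pixel borders, add the remaining histograms within each outline, and fit by maximum likelihood where there are at least 300 photons. The resulting components repeat well as image averages but poorly for individual cells, whose mean lifetimes repeat only moderately.

Phasor coordinates repeat very well. They are the photon-weighted averages g = ⟨cos 2πft⟩ and s = ⟨sin 2πft⟩, where t is arrival delay and f is laser repetition frequency. Even these shift slightly with pooling.

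The investigator should thus reprocess the second cohort by cell, compare cohorts on image averages, and compare individual cells on g and s.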